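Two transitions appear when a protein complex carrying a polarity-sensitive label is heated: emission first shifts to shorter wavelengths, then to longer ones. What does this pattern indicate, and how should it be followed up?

The pattern suggests that the label's environment changes twice. For dyes such as acrylodan or IAEDANS, a blue shift means less polar or more rigid surroundings, and a red shift means the reverse. A common explanation is that the label first becomes more buried, as the complex rearranges or partly unfolds, and then becomes exposed to water as it unfolds further.

The main alternative is that the first transition is aggregation, which also buries the dye. Dissociation could account for either step, because the released subunit provides its own environment for the dye and can emit further to the blue or the red than the complex. I would distinguish these in the following order.

- Record spectra of the free and bound labelled subunit before heating. If the free form is bluer, the first step may be release, possibly with unfolding. If they match, release alone cannot explain either step.
- Repeat the melt while monitoring light scattering. A rise alongside the blue shift suggests aggregation, in which case lower the concentration or adjust the salt and pH, and see whether the shift persists.
- Melt the labelled subunit alone. Any transition that persists probably belongs to that subunit, while one that disappears involves the partner.
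- Vary the concentration about tenfold. Reversible dissociation generally moves to higher temperature as concentration rises, aggregation moves lower, and an internal rearrangement or irreversible release usually stays put.
- Heat to just past the first transition, cool and rescan. Recovery supports a reversible change, and size exclusion chromatography of the cooled sample will reveal lasting aggregates or released subunit.
- Melt labelled and unlabelled complex by circular dichroism or DSC. This shows which step involves unfolding and whether the dye alters stability.

Keep the heating rate constant, typically 1°C per minute, and analyse a wavelength ratio or the spectral centre of mass, since intensity falls with temperature anyway. Report the midpoints as apparent values. If the assignment remains unclear, move the label to a second site or use FRET between the subunits to follow their separation.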